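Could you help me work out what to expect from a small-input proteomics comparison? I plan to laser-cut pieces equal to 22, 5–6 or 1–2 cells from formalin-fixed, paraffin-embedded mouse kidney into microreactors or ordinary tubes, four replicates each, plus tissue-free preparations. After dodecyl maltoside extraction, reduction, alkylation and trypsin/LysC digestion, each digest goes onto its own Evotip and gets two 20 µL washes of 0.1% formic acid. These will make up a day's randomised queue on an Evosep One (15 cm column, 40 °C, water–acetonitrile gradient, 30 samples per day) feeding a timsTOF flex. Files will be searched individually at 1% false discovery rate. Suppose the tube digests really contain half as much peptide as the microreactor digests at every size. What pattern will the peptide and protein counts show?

Identifications depend on how many peptides rise above the detection threshold. Halving the material removes the weakest signals, and peptide counts usually fall proportionally more than protein counts because a protein can lose several peptides and still be identified.

Carryover could inflate the smallest samples in a randomised queue. However, each Evotip is used once, and the largest input is only about 10–45 times the smallest, allowing for tube losses. At a rough carryover of 0.1%, the preceding run would add at most about 4% to the smallest sample. Erasing a twofold difference would take carryover of several percent or a preceding bulk sample.

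Dodecyl maltoside also binds C18 and survives aqueous washes, so it could suppress ionisation. It elutes late, though, and the Evosep's partial elution leaves much hydrophobic material, including residual wax, on the tip. Salts and reducing and alkylating reagents largely wash away. Formalin modifications reduce identifications in both formats, while wall losses are already included in the stipulated difference. The proteases and handling contribute autolysis peptides and keratins, which could flatten the lowest counts if included, but contaminant filtering and the tissue-free preparations address this.

Counts should therefore fall with tissue size and be higher in microreactors at each size, with protein counts generally differing by less than twofold at the larger inputs. Tubes with 22 cells should fall between the 22-cell and 5–6-cell microreactors, and tubes with 5–6 cells between the 5–6-cell and 1–2-cell microreactors. At 1–2 cells, the proportional gap may widen and become noisier as tubes approach the detection floor. Blanks should yield few kidney identifications.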